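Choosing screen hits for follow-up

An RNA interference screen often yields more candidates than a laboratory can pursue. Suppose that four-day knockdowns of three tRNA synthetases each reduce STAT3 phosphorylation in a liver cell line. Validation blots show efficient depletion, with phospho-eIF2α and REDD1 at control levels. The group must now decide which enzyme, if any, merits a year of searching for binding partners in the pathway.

The usual approach advances hits with normal stress markers, but these markers measure no rate and can miss a loss of around 70% of translation. How often this happens is unknown, so check every hit. On day four, measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell and calculate (knockdown − background)/(non-targeting − background), using cycloheximide-blocked cells as background. Wherever synthesis falls, impose an equal deficit for four days with cycloheximide and, separately, lactimidomycin. If phosphorylated over total STAT3 falls similarly, lower that hit's priority, because reduced translation could explain it.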